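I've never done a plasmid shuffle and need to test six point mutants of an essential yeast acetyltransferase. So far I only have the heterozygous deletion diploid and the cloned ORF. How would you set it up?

Build a haploid whose only copy of the gene is on a URA3 plasmid, introduce each mutant on a LEU2 plasmid, then select for loss of wild type on 5-FOA. Check first that your strain is ura3 and leu2 and that neither marks the deletion.

- Amplify the gene from genomic DNA with about 500 bp upstream and 300 bp downstream. Clone it into the centromeric vectors pRS316 (URA3) and pRS315 (LEU2), and make the mutants in pRS315, ideally with a small tag.
- Transform the diploid with the URA3 construct, sporulate for about five days, and dissect 12 to 20 tetrads. Keep Ura-positive haploids that carry the deletion marker and die on 5-FOA. Random spore analysis works if you lack a dissection microscope.
- Introduce the six mutants, wild type and empty pRS315. Grow three transformants each overnight without leucine but with uracil, allowing plasmid loss.
- Spot tenfold dilutions on plates with and without 1 g/L 5-FOA, both containing uracil. Incubate at 25, 30 and 37 °C for three to five days to catch conditional alleles.

Wild type should grow and empty vector shouldn't. Isolated colonies are usually ura3 mutants or recombinants, so score whole spots and resequence survivors. Blot lethal mutants in the strains before shuffling to confirm that the protein is made.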